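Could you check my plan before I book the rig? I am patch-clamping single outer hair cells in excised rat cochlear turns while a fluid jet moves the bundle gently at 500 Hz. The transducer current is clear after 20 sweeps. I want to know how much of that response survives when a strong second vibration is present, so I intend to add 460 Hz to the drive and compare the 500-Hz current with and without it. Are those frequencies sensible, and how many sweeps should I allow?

Your frequencies are sensible. Closely spaced tones cause trouble when a round-window electrode sums many hair cells in an intact cochlea. There the stronger tone picks out cells at the weaker tone's traveling-wave peak, where phase changes so quickly with position that their currents mostly cancel. You are recording one cell, so there are no neighboring currents to cancel yours, and moving the second tone up an octave would recover no lost signal.

Go ahead with 500 and 460 Hz. Interleave the two conditions and analyze a window holding whole cycles of both tones, such as 100 ms. Subtract the complex 500-Hz amplitude with both tones from that with the gentle tone alone. Raise the 460-Hz drive in steps until the transducer begins to saturate.

If the difference is D dB below the original response, matching your present signal-to-noise ratio takes 2 × 10^(D/10) times the sweeps, assuming independent noise. Removing half the response therefore calls for about 160 sweeps per condition. Finish with the gentle tone alone to check for rundown.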